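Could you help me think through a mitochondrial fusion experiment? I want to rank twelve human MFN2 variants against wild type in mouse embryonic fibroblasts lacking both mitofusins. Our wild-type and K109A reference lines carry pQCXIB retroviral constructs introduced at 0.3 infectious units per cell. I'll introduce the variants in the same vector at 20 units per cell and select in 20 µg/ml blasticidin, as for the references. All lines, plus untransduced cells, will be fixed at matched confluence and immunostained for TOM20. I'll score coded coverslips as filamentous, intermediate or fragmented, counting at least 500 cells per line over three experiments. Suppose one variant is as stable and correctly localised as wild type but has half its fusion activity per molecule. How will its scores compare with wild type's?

Mitochondrial shape reflects total fusion activity set against fission, so I need to consider both activity per molecule and the number of molecules. At 0.3 infectious units per cell, Poisson statistics imply that about 86% of the selected reference cells carry one provirus, with a mean near 1.2. At 20 units, the variant cells could carry something approaching 20, nominally a seventeenfold difference.

I doubt expression will scale perfectly, because entry can saturate and some integrations will be silenced. But just twice the protein would cancel this variant's deficit, and I would expect severalfold more at least. Even a rough fivefold excess gives it 2.5 times the reference's total activity. Identical blasticidin selection won't equalise the lines, since it removes cells with too little resistance and sets no upper limit. The scoring also has a ceiling, because once a network is filamentous, additional fusion cannot earn a higher category.

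I also wonder about excess MFN2 itself, which can tether mitochondria into perinuclear clusters. That is plausible in the highest-expressing cells, and those clumps might be scored as intermediate or fragmented. Any resulting deficit would reflect overexpression, and the low-dose K109A line would not control for it.

I therefore expect the variant to score about as filamentous as wild type, or more so if the reference is incompletely rescued, possibly with some clustered cells. Its halved activity will probably be hidden, and the ranking will be unreliable. I would transduce the variants at 0.3 alongside fresh wild-type and K109A lines, confirm comparable MFN2 levels, and score clustering separately. A wild-type expression series would then show whether halving activity shifts the scores at all, since even one copy might give full rescue.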